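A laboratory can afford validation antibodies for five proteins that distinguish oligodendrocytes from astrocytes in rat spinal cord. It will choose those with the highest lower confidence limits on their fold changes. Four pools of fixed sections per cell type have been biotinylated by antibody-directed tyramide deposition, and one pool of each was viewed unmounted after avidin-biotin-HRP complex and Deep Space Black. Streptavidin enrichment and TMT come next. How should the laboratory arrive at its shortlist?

Most people would run only the three unstained pools per cell type, expecting avidin to have spoiled the fourth. Following the biotin suggests otherwise. Tyramide attaches it to protein covalently, but avidin holds it only while folded. Denaturing lysis should therefore make it available again. That explanation is unproven, but such tissue does remain usable.

Now follow the cost. With n pools per group and pooled standard deviation s, a log fold change d has the lower limit d − t·s·√(2/n). For 95% intervals, t is 2.45 at n = 4 and 2.78 at n = 3. The subtracted margin thus grows from 1.73s to 2.27s, which can change the five proteins chosen.

Accordingly, sonicate all eight pools individually in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate. Heat them at 99 °C for an hour, enrich at 2% SDS and tag them separately. Since the supporting evidence is slim and confined to mouse brain, verify that stained pools cluster with their partners. Model or remove them if they deviate consistently beyond replicate noise. Otherwise, rank the candidates using n = 4.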